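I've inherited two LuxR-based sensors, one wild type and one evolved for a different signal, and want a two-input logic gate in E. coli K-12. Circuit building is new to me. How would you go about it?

I'd build an OR gate first, because both LuxR variants probably activate the same promoter.

1. Test each sensor separately with a Plux-GFP reporter against both signals, from 0.1 nM to 10 µM. Evolved variants often still recognize the original signal.
2. Express both from weak constitutive promoters on one p15A plasmid with the reporter, separated by terminators. Recode one copy to limit recombination.
3. Measure GFP/OD after four to six hours with neither signal, each alone and both, aiming for tenfold induction.

Include a no-LuxR control, since K-12's SdiA can activate Plux, and use a deletion strain if it does.

For NOR, have Plux drive a repressor of GFP. AND needs independently addressable promoters, so I'd swap one sensor for AraC and have each drive half of a split T7 polymerase.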